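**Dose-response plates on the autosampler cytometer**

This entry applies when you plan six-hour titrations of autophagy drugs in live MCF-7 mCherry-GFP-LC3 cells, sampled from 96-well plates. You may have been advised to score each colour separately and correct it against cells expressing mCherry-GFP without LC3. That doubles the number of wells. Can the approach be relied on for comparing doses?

With a ratio alone, doses that move both colours together can look inactive. Separate scoring retains those changes as a matter of arithmetic. The second line is a sensible correction for nonspecific shifts, to the extent that both reporters experience them alike.

1. Run fed and starved cells for six hours, with and without 0.1 μM bafilomycin A1, and inspect both channels and their ratio. Findings on mCherry stability vary among groups, so you need your own.
2. If bafilomycin prevents a red loss that flattens the ratio, duplicate every dose in the no-LC3 line, since nonspecific effects can change with concentration.
3. Divide each well's channel mean by that line's matching fed or starved vehicle mean, which removes baseline brightness.
4. Calculate 1 − (LC3 value/no-LC3 value) for each colour. Positive scores show loss, and negative scores show extra signal remaining.
5. Plot both curves, as some drugs lower only GFP at high doses.

Keep the ratio if mCherry holds steady through the pilot and titration. If the condition in step 2 is met, spend the extra wells.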